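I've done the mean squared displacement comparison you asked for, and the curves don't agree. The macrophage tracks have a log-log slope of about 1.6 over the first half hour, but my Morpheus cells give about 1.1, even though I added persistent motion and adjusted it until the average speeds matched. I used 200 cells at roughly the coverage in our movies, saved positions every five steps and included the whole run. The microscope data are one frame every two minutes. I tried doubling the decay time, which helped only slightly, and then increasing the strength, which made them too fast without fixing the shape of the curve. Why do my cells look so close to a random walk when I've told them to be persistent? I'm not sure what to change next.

My best bet is that you're comparing different time windows. Five simulation steps have no built-in relation to two minutes, and at such short intervals centroid movement can be mostly lattice jitter. That flattens the MSD and inflates the speed, so matching average speeds may just have matched the noise. It would also explain why doubling the decay time did little. The next candidate is crowding, with collisions or strong adhesion interrupting runs. Including the initial relaxation may distort the curve too.

First, replot your existing output, dropping the period before areas and speeds settle, and look at the local log-log slope across lags up to about a quarter of the run. Unwrap the coordinates if your boundaries are periodic. If the slope starts near 1, rises and falls again, the persistence is there and you fitted outside it. Check the decay time's units too, since it uses simulation time, which equals steps only if MCSDuration is 1.

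Then run about 20 isolated cells with the same parameters. If they reach 1.6 or more and the crowd never does, collisions are responsible. Make adhesion neutral by setting the cell-cell contact energy to twice the cell-medium value, and soften the shape constraint so that cells can slide past each other. Check that they stay in one piece and add ConnectivityConstraint if they don't, since fragmented cells can pass through neighbours and inflate the speed. If isolated cells also stay near 1.1, try decay times 5, 10 and 30 times longer, then lower the temperature to reduce jitter, checking that they don't freeze.

To recalibrate, fix microns per pixel from cell size, tune strength and decay time for the curve's shape, and choose minutes per step to line up the MSDs. Only then resample every two minutes and compare speeds, since your "too fast" depends on that conversion. A measured persistence time of 10 to 20 minutes is a sensible starting target.

If they still disagree, check the movies for stage drift or chemotaxis by averaging all the displacement vectors. Either can raise the experimental slope.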